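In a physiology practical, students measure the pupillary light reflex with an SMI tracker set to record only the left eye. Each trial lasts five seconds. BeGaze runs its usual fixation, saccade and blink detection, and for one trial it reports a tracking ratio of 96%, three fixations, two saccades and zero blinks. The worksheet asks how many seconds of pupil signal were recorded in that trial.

1. When does multiplying SMI's ratio by trial duration overstate pupil recording time?

It does so when samples are labeled as blinks, because the ratio does not penalize them. Long dropouts can receive that label, making the error large.

2. Could that have happened here?

It could not, because the only recorded eye has zero blinks. No missing time is hidden under that label.

3. What should the students report?

They should multiply as usual and report 0.96 × 5 = 4.8 seconds of signal before cleaning.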